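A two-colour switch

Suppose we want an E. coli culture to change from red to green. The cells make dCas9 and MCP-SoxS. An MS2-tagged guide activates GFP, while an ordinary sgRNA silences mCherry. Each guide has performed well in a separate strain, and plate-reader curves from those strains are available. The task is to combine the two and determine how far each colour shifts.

Before combining them, move the mCherry spacer onto the activator's MS2 scaffold. An ordinary sgRNA seems to outcompete tagged guides for dCas9, so the separate curves may promise far more green than you will get. Target the rebuilt guide downstream of the mCherry promoter, where it blocks transcription even though it recruits SoxS. Because laboratories report mixed outcomes, test your own strain. Verify that red still falls, then substitute a repressing guide with no binding site. Inducing it should leave green unchanged, and a drop calls for lower expression of that guide.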